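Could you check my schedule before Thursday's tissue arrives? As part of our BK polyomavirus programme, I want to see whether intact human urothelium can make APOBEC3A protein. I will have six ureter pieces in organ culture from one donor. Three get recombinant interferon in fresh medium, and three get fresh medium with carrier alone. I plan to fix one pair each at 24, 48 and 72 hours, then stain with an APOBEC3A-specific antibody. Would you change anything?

Keep your schedule. A wait of about three weeks is needed when BK infection is the stimulus, because APOBEC3 becomes detectable only as infected cells reach the late stage and are extruded. You are supplying interferon directly, so there is no infection to wait for, and interferon responses develop over hours to days. Fix each pair as planned, stain all sections together and compare treated with carrier tissue at identical imaging settings. Include an APOBEC3A-positive control, and stain for MX1 to confirm that the tissue responded to interferon.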